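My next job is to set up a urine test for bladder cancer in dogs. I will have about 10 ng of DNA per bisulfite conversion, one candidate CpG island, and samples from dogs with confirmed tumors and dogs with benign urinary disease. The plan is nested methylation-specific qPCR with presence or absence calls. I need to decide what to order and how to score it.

I am tempted to order one good assay and let it represent the island. But in low-input urine from men tested for prostate cancer, assays on different regions and strands of one island often detect different patients. Combining them raises sensitivity there, usually at a smaller cost in specificity. For canine bladder cancer, I should treat the overlap as unknown and measure it.

I will design forward- and reverse-strand assays on separate regions, with outer primers under 200 bp apart, and run both on every dog. The combined call will be positive when either amplifies, keeping the stronger signal and counting the island once.

Taking the more sensitive assay as my baseline, I need two fractions: tumor cases positive only by the other assay divided by all cases, and controls positive only by that assay divided by all controls. These are my sensitivity gain and specificity loss, whatever causes the disagreement.

I will order both now, and keep the second if the extra tumors it finds justify the extra workups in dogs with benign disease.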